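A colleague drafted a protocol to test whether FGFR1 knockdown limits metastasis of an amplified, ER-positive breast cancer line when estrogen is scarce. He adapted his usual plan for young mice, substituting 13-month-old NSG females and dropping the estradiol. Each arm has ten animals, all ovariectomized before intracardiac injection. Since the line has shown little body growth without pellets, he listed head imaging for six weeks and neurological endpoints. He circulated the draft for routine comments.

The main revision is to plan for cancer throughout the body. The line's need for pellets was established in young animals, and it may not hold at thirteen months. Aged hosts can support both brain and extracranial metastases without estradiol, and ovariectomy does little to change this. As drafted, the protocol could leave serious disease unmonitored in most or all of the mice.

Add a separate body measurement to every imaging session. Agree on systemic humane endpoints with the veterinarian, covering weight, body condition, breathing and mobility, and recognize that these may end the brain study early. Extend follow-up to several months, since brain disease will be slower than in young supplemented animals.

Make body burden an outcome of the knockdown as well. An FGFR1 dependency that looks confined to the brain in young supplemented hosts can be systemic in aged ones, and head imaging would miss that. To distinguish age from hormone status, test control and knockdown cells in young ovariectomized mice with and without estradiol, and in aged mice with and without ovaries.

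Ten per arm is too few if he wants ten affected controls. He should expect to lose about a third to old age. Use N = k/(s × p), where k is the number of affected survivors wanted, s is survival and p is incidence among survivors. Planning values of 0.65 and 0.8 give 20 mice, or 25 for 90% assurance. Power for the knockdown effect needs its own calculation. These values are uncertain and derive largely from a single line, so an aged pilot should come first.

Score only signals that climb above a tumor-free mouse's background over time. Confirm them with blinded parenchymal lesion counts in spaced brain sections and with ex vivo examination of organs.

Lastly, he should avoid calling any growth estrogen-independent. Other tissues still make estrogen, and why aging permits the growth is unresolved.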